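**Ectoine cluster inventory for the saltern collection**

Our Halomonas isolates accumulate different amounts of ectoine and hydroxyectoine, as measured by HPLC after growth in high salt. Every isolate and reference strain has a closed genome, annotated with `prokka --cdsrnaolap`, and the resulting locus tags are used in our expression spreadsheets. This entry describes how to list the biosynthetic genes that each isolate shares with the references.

1. Give antiSMASH the existing GenBank files, which preserves our tags: `antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir strain_out strain.gbk`. Starting from unannotated DNA matters when default Prokka has discarded coding sequences that overlap predicted RNAs, making genes look missing. Our runs used `--cdsrnaolap`, which keeps those sequences, so there is no need to call genes again.
2. Match cluster proteins by similarity and gene order, because product names alone are unreliable.
3. Enter the matches under their current locus tags, so that the inventory links directly to the expression data.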